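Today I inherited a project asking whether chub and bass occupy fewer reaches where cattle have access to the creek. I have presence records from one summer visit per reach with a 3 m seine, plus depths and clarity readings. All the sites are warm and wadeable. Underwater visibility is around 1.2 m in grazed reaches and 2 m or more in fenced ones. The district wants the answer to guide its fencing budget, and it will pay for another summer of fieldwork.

A presence record arises only when a fish is in the reach and the crew also detects it. My zeros therefore mix absences with misses, and a small seine misses open-water fish often. It misses more as clarity drops, so the grazed reaches could look emptier even if they are equally occupied.

My biggest improvement is to snorkel both groups. I might have kept the net for the grazed sites, but snorkeling can outperform it even around 1 m visibility, and often gives double or triple the detections overall. Extra depth, to roughly 0.4 m, also helps only the snorkeler.

I will schedule at least two daylight passes per 150 m reach on separate dates, going upstream at about 2 m per minute and noting clarity, depth, velocity and temperature. At some reaches I will seine afterward, since the evidence covers few species. Any site below 1 m will need capture gear.

Haze affects snorkelers too, so I will estimate the grazing effect in an occupancy model whose detection terms include species, method and those conditions.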